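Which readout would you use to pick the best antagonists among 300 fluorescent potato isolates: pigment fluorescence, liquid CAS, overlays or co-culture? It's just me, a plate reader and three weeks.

I'd use overlays against your target pathogen, then confirm the best isolates in co-culture. Fluorescence and CAS report pigment and iron binding, so both can miss excellent antibiotic producers.

In week one, grow the isolates in 96-well plates, freeze glycerol copies, and spot 2 µl onto King's B and a potato-based agar, about 12 per dish. That's roughly 50 dishes. After 48 hours at 25 °C, kill the colonies with chloroform vapour in a fume hood (glass dishes are safest), air them, and overlay with 0.7% agar containing 1% overnight pathogen culture. Measure zones from the colony edge, including a reference strain in each batch. For a fungus or Phytophthora, use dual cultures with a mycelial plug instead, and start immediately.

In week two, repeat the top 30 in triplicate, with and without 100 µM ferric chloride, to see whose activity depends on low iron. Save the reader for pathogen growth curves in filtered supernatants, since co-culture OD can't separate the partners without a labelled target.

Spend week three co-inoculating the best ten with the pathogen on tuber slices, or leaves for a foliar disease. Include each isolate alone, because some fluorescent pseudomonads rot potatoes themselves, and choose finalists from different plants so you don't end up with ten copies of one clone.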